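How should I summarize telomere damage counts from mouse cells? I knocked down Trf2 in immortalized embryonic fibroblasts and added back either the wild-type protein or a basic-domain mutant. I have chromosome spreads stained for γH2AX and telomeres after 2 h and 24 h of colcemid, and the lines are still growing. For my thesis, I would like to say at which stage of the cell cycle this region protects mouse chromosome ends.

The usual approach treats 2 h foci as leftovers from interphase and subtracts them from the 24 h count. Its flaw is assuming that your mutant keeps the normal lag of roughly four hours before mitotic deprotection. Even one TRF2 substitution seems able to shorten that wait.

So stain untreated interphase nuclei from every line, including control and knockdown plus vector. First make sure that knockdown raises nuclear telomere foci and wild-type rescue suppresses them. Then, in three biological replicates, take the mutant mean minus the wild-type rescue mean separately for nuclei, 2 h spreads and 24 h spreads. Don't subtract nuclei from spreads, as they detect foci differently.

Normal nuclei with raised 2 h counts point to accelerated mitotic deprotection. Raised nuclear counts mean that some metaphase foci may be inherited. If only the 24 h count is raised, the usual subtraction is reasonable.

The evidence for acceleration comes mainly from a few ectopic human alleles, and mouse equivalents need not match, so classify yours directly. To check for a brief late-G2 defect, score G2 cells and try shorter arrests.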